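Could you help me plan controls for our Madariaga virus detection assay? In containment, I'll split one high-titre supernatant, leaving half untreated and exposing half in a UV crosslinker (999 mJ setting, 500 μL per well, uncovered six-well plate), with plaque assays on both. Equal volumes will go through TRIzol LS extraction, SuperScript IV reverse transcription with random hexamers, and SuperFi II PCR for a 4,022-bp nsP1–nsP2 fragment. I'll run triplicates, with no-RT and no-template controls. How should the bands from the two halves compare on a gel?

I start with equal numbers of genomes in the two halves and ask what reaches the gel. Assuming the setting means 999 mJ/cm², the dose is about 10 kJ/m². Spread over a well, 500 μL is only about half a millimetre deep, with no lid to block the light. Medium and serum will absorb some, but I would expect much of the dose to reach the virions.

The RNA stays in the sample, but it acquires pyrimidine dimers, hydrates and crosslinks to capsid protein. During TRIzol extraction, some crosslinked RNA will be left at the interphase. What I recover then has to be copied, and reverse transcriptase stalls at many of these lesions. Random hexamers let it start between them, but that yields short cDNAs, whereas this PCR needs a continuous 4,022-base template covering about a third of the genome.

Could enough undamaged stretches survive? As a rough estimate, RNA viruses of this size take one inactivating hit per several mJ/cm². Even allowing for shielding, that suggests tens of lesions within the target. At an average of 20, only about two templates per billion are untouched, and at 30 essentially none are. A high titre and a sensitive PCR might rescue a lightly damaged sample, but probably not this one, particularly as only a fraction of the extract enters the reaction.

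So I expect a strong 4-kb band from the untreated half and no band, or at most a faint and inconsistent one, from the UV half. The plaque assay should show loss of infectivity, and the no-RT and no-template lanes should be blank, but none of these checks template integrity. For a noninfectious positive control, I would use RNA from untreated virus, handled under your validated TRIzol procedure and your rules for infectious positive-strand RNA, or more simply a synthetic transcript spanning the target. I would also add a roughly 100-base RT-qPCR, which should still detect the UV sample, though later, and an RNA spike added after irradiation to check extraction.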